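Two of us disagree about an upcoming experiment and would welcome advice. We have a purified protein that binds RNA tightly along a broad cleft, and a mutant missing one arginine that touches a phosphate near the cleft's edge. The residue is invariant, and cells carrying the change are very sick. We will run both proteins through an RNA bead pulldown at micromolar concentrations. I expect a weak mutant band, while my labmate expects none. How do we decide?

You may both be aiming too low. A nearly normal band is the better starting bet. Conservation and sickness show that the arginine matters to the cell, but say little about how much protein stays on beads.

Begin with the structure and count what the mutant keeps. Many intact contacts along the cleft can hold RNA after one outer contact goes. Your forecasts become more plausible if the interface is actually small, the arginine is buried or base-specific, the change disrupts several contacts or the fold, or wild type barely binds in your buffer.

Next, work out how much binds in the tube. Add total protein P, total RNA sites R and Kd, all in the same units, to get S. The bound share of protein is [S − sqrt(S² − 4PR)] / (2P). Suppose you use 2 µM protein and 5 µM sites. A Kd of 25 nM puts 99% on the beads, and 250 nM puts 93% there. Even a hundredfold loss leaves about 60%.

Treat the washes as a separate question. If released protein never rebinds, retention is exp(−koff × t), for off rate koff and time t. Over two minutes, illustrative rates of 0.001, 0.002 and 0.01 per second retain 89%, 79% and 30%. A weak band thus needs a large acceleration, which ordinary salt levels need not cause.

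Then run the pulldown and express each band relative to its input. Results vary among groups, and this explanation is plausible rather than proven, so also do a gel shift with trace RNA and increasing protein. Equal bands can come from unequal affinities.

Finally, if RNA binding largely survives, test whether this exposed position helps recruit a partner protein. Should the replacement be cysteine, compare it with serine so that stray disulfides do not mislead you.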